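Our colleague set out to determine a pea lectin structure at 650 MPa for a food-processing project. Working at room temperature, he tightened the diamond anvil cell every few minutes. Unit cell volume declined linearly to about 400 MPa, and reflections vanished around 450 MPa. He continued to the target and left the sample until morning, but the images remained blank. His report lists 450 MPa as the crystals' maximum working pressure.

That conclusion is premature, because his wait began after order was lost. He may have hurried through a conformational transition, leaving incompatible conformers side by side. He should move the overnight wait to about 300 MPa, two-thirds of the failure pressure, using a fresh crystal. After 12–16 hours, even with weaker reflections, he should confirm the pressure, ascend to 650 MPa and measure once readings stabilize. The remedy is not established for lectins and is unlikely to overcome unfolding, but he should try it, varying the hold if necessary, before reporting a limit.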